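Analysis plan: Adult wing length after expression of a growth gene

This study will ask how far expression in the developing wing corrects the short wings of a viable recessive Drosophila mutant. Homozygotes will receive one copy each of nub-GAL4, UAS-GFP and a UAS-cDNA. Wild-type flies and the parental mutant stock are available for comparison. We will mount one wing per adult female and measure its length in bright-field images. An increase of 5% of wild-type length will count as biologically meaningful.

The primary comparison will be between the rescue flies and homozygous mutants that carry one copy of the same nub-GAL4 chromosome and UAS-GFP but no cDNA. We will breed this reference group specifically for the study. A driver chromosome can aggravate a mutant defect, as happens in the larval nervous system, and we do not know whether this one affects our mutant's wings. A comparison with the parental stock would combine any such effect with that of the cDNA, and the two could sum to zero.

All groups will develop at the same temperature and density. We will exclude balancer carriers and measure coded images between fixed vein landmarks. Mutants carrying only the UAS-cDNA will be included to detect activity without a driver.

We will denote the reference mean by D, the rescue mean by R and the wild-type mean by W. The primary estimate will be the gain in length, R − D, with its 95% confidence interval. The secondary estimate will be the proportion of the deficit recovered, (R − D)/(W − D).

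A separate comparison will assess the driver itself. Mutant siblings with and without nub-GAL4, all carrying UAS-GFP and lacking the cDNA, will be collected at the same age and imaged identically in bright field. Driverless mutants will be accepted as a baseline for later work only if the entire confidence interval for this difference lies within plus or minus 5% of wild-type length. A nonsignificant difference with a wider interval will not qualify.

If the siblings do not meet that standard, we will repeat the rescue with another wing driver and its own matched reference, taking account of the other tissues in which it is active. Partial recovery will be described as improvement in the driver-carrying background.

Whatever the sibling comparison shows, we will judge the cDNA by comparing R − D and its interval with the 5% threshold.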